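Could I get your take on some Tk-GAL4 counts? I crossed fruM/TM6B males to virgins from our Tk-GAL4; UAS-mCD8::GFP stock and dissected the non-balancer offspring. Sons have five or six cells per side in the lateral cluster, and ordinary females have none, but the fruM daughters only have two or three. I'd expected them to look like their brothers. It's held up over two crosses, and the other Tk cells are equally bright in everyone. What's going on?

My best bet is the other fru allele. Your daughters are fruM/+, which only partly specifies these Tk neurons. For the full male set, you need fruM over a deficiency such as fru4-40. The reason isn't clear, but it isn't just the number of copies making FruM: both female genotypes have one, as do +/fru4-40 males, whose cells are normal.

The cells could also be present but too faint to count. If your driver is on the X, dosage compensation can favor the sons, although equal brightness in the other Tk cells argues against that. These daughters also still make female Doublesex, which helps set cell number in some dimorphic clusters, but is an unlikely cause in this one.

I'd start bringing fru4-40 into your reporter stock now, recombining it with any transgene on the third chromosome. Compare fruM/fru4-40 daughters with their fruM/fru4-40 brothers, alongside your present genotypes and +/+ and +/fru4-40 males. If both sexes have five or six, as I'd expect, you can use the deficiency genotype from then on. If the gap persists, look beyond fru: knocking down transformer broadly from early development masculinizes both fru and dsx, and restored counts would point toward dsx.

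Meanwhile, stain with anti-GFP and anti-FruM and count about ten brains per genotype blind, at 1 µm steps. If faint cells bring the daughters up to five or six, it's a detection problem, and a stronger reporter should solve it. Check that the cells you already see have the male projection pattern, too, since you may be getting just one subtype.

In the same brains, check that your fruM/+ daughters show the broad male pattern of FruM staining, which verifies the stock. With the same result from two crosses, I'd treat the difference as real and report it as partial masculinization in heterozygotes.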